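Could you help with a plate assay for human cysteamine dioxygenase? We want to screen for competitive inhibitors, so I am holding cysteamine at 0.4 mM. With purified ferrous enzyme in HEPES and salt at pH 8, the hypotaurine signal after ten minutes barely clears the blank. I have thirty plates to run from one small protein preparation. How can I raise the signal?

Most people would add BSA to protect the dilute enzyme, but BSA inhibits mouse ADO, as do sucrose and PEG-200. Try concentrated glycerol instead. At 55%, it raises the mouse enzyme's kcat/KM about sevenfold, apparently by encouraging cysteamine to grip the iron through both thiolate and amine. Small additions achieve little. Human ADO may differ, so compare initial hypotaurine formation at 0.4 mM substrate in 0, 40 and 55% glycerol, with gentle aeration, enzyme-free blanks and matched standards. Then use the best percentage in every well.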